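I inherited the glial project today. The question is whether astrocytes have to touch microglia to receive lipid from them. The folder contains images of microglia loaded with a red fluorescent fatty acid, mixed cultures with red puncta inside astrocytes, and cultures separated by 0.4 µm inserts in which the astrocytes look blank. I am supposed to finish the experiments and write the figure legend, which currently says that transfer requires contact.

Before keeping that legend, I need to ask what the insert took away. It prevented touching, but it may also have stopped large vesicles or budded lipid droplets. Either would leave the astrocytes blank. I need a condition with no contact and no membrane, which means unfiltered conditioned medium.

I'll leave labeled, washed microglia in dye-free medium for about a day, then clear it at 300 × g for five minutes. Any floating layer stays in the sample. My usual habit of filtering and freezing supernatants could ruin this test, so I'll use it fresh after checking under the microscope that it is cell-free.

Astrocytes in a 24-well plate will get 500 µL each, beside new insert wells at a matched cell ratio. I'll take confocal stacks at 6 and 24 hours and use the final donor wash to check carryover.

If the medium labels astrocytes while inserts fail, the legend is wrong. I would suspect a large carrier, though I won't have measured its size. If both fail while parallel mixed cultures work, I can reasonably suggest contact dependence.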